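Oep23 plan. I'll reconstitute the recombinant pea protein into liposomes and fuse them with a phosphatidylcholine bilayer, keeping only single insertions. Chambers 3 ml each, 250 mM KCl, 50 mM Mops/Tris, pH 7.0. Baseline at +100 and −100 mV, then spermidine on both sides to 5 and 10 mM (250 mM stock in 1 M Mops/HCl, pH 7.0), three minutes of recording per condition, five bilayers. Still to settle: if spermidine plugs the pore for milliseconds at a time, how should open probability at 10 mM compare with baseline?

The first thing to check is whether the addition changes the bath enough to imitate block. Reaching 10 mM takes about 125 µl of stock per chamber, which dilutes the KCl by 4% and adds about 40 mM Mops. Spermidine free base could take up nearly 30 mM of protons, but your stock is already at pH 7.0 and strongly buffered, so the pH should barely move. The added ions partly offset the dilution, leaving conductivity within roughly 10% of baseline. That could slightly rescale the open current, but it would have to fall by about half to cross a closure threshold. Symmetrical addition also creates no appreciable driving force.

The other question is whether the events fit your recording window. Filtering at 1 to 2 kHz gives a rise time of roughly 0.2 to 0.3 ms, so most millisecond blocks will be resolved. Microsecond blocks would blur into a lower apparent amplitude, but that is not the case you describe. Even ten events per second gives about 1,800 in three minutes, and 30 µmol of spermidine per chamber cannot be depleted by one pore.

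Open probability at 10 mM should therefore be lower than baseline, with 5 mM in between, provided you count blocked intervals as non-conducting. You should see flickery interruptions from a nearly unchanged open level. For simple block of a mostly open channel, open probability is approximately the baseline value divided by (1 + concentration/Kd). As an illustration, 2 ms blocks arriving 100 times per second of open time would lower it by about 17%, and 500 per second would halve it. The actual size depends on the entry rate, which should roughly double from 5 to 10 mM while block duration stays similar. Analyse +100 and −100 mV separately, since the pore may be asymmetric.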